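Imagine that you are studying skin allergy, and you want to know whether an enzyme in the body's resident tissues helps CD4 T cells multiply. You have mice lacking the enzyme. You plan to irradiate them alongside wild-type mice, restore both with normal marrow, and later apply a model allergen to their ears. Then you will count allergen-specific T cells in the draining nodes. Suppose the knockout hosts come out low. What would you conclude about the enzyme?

Most of us would want to say that it drives proliferation. But a node collects cells from the circulation as well as housing their division, and your count includes both. You have also put the animal through a transplant, and a chimera can have a defect that the original knockout lacks.

We know this happens with inducible nitric oxide synthase, or iNOS, in mice responding to a virus under the skin. Irradiate an iNOS-deficient mouse, give it wild-type marrow, and its draining nodes fail to trap lymphocytes. On day 4 they contain far fewer specific CD8 cells than those of control chimeras. Now consider the intact knockout. Its nodes appear to swell normally, and it has about twice the wild-type number of specific cells. The two animals suggest opposite stories about one gene.

We can't assume that the same happens with your enzyme and an allergen, so you build the checks into your design.

First, leave some animals of every chimera type unexposed. Irradiate the hosts together and give them the same marrow. Second, take the same nodes from everyone, and count all the cells as well as the specific ones. Third, for each type, divide the total in exposed mice by the total in unexposed mice. That is your measure of swelling, and you look at it before anything else. If the knockout hosts rise clearly less, you cannot simply call their specific counts expansion, and you report the host's contribution as unresolved. Should you need the cell type, try deleting the gene in selected cells without irradiation.

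Fourth, run intact mice of both genotypes and compare the direction of the effect. Why bother if the nodes swell? Because wild-type hosts given iNOS-deficient marrow do trap lymphocytes, and their specific responses are still strongly reduced.

So ask for two things, comparable swelling and agreement with the intact mouse. When you have both, read your counts as expansion.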